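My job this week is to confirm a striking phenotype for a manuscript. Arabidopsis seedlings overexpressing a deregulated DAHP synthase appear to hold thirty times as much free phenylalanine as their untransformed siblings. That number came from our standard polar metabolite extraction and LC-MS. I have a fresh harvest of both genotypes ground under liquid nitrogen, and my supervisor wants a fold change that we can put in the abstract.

The usual confirmation would be to repeat the water-based extraction with a phenylalanine spike, but that would reproduce any phenylalanine made in the tube. These seedlings may be rich in arogenate, roughly half of which converts without buffer, while the siblings have little to convert.

So I will make the cold 2:1 methanol:chloroform extract with norvaline and divide the cleared supernatant. One 175 µL portion gets 75 µL of chloroform plus 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. I will mix, centrifuge, freeze-dry its upper layer, and reconstitute in 100 µL of 80% methanol containing 1 mM NaOH. The other portion gets water instead of buffer, and no NaOH. A relative comparison needs no labelled arogenate.

Both go onto zwitterionic HILIC, because arogenate also mimics phenylalanine in the instrument. Only the m/z 164.071 peak that elutes with authentic phenylalanine counts, and the later one tracks arogenate.

If the water portion shows extra phenylalanine and depleted arogenate, our thirtyfold figure was inflated. The abstract gets the ratio from the alkaline portions.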